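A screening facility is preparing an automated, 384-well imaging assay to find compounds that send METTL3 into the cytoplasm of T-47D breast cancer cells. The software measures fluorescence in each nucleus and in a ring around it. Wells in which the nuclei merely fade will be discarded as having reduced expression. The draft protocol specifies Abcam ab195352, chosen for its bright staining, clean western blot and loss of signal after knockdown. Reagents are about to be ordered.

**1. Which decision most affects whether the screen finds real hits?**

The primary antibody does, and the facility should order Proteintech 15073-1-AP. Both antibodies stain nuclei well, but ab195352 leaves cytoplasmic METTL3 nearly invisible. A true hit could appear inactive, or show only fading nuclei and be discarded. Software cannot recover protein that was never labeled. Knockdown proves only that the existing signal is specific, and detection of both pools on a denaturing blot does not carry over to fixed cells.

**2. How should the assay be set up?**

First, run a dilution series of 15073-1-AP on control and METTL3-depleted wells. Pick the dilution that best tells them apart in both nucleus and ring, since nonspecific haze can pass for cytoplasmic protein.

Second, prepare positive control wells. A 24-hour treatment with 5 mM aspirin plus 3 mM nicotinamide can drive the shift in breast cancer cells.

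Third, fractionate larger cultures under each control condition, and later for each hit. Probe total, nuclear and cytoplasmic lysates for METTL3 and compartment purity markers.

Fourth, where practical, put tagged METTL3 into depleted cells. Confirm that the tag and the METTL3 antibody reveal the same movement with the plate fixation protocol.

Finally, once the positive wells show cytoplasmic signal, score each cell as (nuclear mean − nuclear background) / (ring mean − ring background). Export both intensities as well.

**3. When can the output be trusted?**

Images and fractions should move in the same direction, though the numbers may differ. Question the antibody if clean cytoplasmic fractions gain METTL3 while rings stay flat, or if nuclei fade without ring brightening despite steady total protein. Only one laboratory has supplied the underlying evidence, so repeat the checks for each lot and cell type. Whether another fixative or antigen retrieval would rescue ab195352 is unknown. With that antibody alone, assess distribution by fractionation and blotting.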